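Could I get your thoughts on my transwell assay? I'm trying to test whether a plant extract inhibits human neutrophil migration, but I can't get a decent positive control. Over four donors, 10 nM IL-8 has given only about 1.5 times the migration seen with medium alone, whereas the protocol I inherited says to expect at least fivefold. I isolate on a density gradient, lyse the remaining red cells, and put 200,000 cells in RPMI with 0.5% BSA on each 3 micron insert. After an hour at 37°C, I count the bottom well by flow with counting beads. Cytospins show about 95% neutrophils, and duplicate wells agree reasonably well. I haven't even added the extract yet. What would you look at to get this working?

My best bet is high spontaneous migration from cells activated during isolation, since your IL-8 dose, pore size and timing are all reasonable. First, convert your existing counts to percentages of input. As a rough guide, medium alone should give under 10% and IL-8 around 40% or more. A high background points to activation, while low counts in both point to the IL-8 or cell recovery.

- If background is high, start with blood under two hours old, keep red cell lysis brief, and isolate at room temperature in calcium- and magnesium-free buffer. Try low-endotoxin BSA, as ordinary grades can activate neutrophils. Reading at 30 minutes may also widen the gap. Purity won't reveal activation, but CD62L loss and raised CD11b compared with whole blood will.

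- If IL-8 migration is low, try a fresh vial, stored in single-use aliquots with carrier protein because dilute chemokine sticks to plastic. For 24-well inserts, use 600 µL below and 100 µL above, and check for bubbles under the membrane.

- Migrated cells may also be sticking to the well or the underside of the insert, which selectively undercounts stimulated cells. Look under the microscope after harvesting. Adding EDTA to 5 mM in the bottom well for 10 minutes at the end, then tapping the insert and pipetting thoroughly, should release most of them.

Next time, use one donor to compare medium, fresh IL-8 at 1, 10 and 100 nM, your old IL-8 at 10 nM, and 10 nM fMLP, at 30 and 60 minutes. Harvest with EDTA and include 200,000 cells placed directly in a bottom well as your 100% reference. If only fMLP works, suspect CXCR1/2 downregulation during preparation. If background stays high, switch to magnetic negative selection from whole blood, which avoids lysis.

A reproducible threefold window is workable. When you add the extract, match the solvent across wells and check viability, because toxicity will look like inhibition.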